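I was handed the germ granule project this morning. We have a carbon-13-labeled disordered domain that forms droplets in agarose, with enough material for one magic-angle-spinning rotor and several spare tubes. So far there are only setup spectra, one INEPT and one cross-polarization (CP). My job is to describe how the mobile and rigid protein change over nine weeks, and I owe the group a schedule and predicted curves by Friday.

INEPT intensity depends on how fast molecules move as well as how many are mobile. Its area is roughly N × exp(−tH/T2H − tC/T2C), with mobile population N, total proton and carbon transfer delays t, and transverse relaxation times T2. If my leftover liquid protein tumbles faster with age, its peaks could grow and narrow while solid accumulates. I therefore can't assume a decay.

I'll draw CP appearing within hours and eventually flattening. Separately, I'll draw INEPT slipping by perhaps a tenth, then rising, possibly well after CP settles.

That means taking both spectra straight after packing, often for two days, and weekly to the end. I'll fit the early slopes individually and distrust changes under about 10% between sessions. Each visit needs linewidths and both T2 values so that I can divide out the exponential. The spare tubes go to microscopy and supernatant gels, in case dissolution or proteolysis sharpens the lines.

Other groups' findings are inconsistent, so I'll label the curves provisional and check them as data arrive.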